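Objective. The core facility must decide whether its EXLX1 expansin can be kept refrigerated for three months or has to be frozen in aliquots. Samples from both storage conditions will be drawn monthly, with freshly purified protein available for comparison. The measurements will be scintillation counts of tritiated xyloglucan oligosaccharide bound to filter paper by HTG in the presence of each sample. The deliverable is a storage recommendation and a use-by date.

Expansin raises these counts most at pH 4.5, moderately at 6 to 6.8, and hardly at all at HTG's optimum of 5.5. At that optimum, fresh and spoiled protein would look alike, and a flat time course could be mistaken for a long shelf life.

Before storage begins, we will therefore assay fresh expansin and buffer in triplicate at pH 4.5, 5.5, 6 and 6.8. We will calculate R = (expansin counts − blank) / (buffer counts − blank), using inactive HTG for blanks, and fix the pH that reliably maximises R with ample signal.

All reactions will contain 0.33 mg/ml bovine serum albumin. Genuine stimulation persists in excess albumin, and without it even inactive expansin might raise counts simply by being protein.

Monthly samples will be converted to remaining activity using a concurrent fresh dose curve, without assuming linearity. Each use-by date will be the last sampling that meets a preset activity threshold. Because the assay is unproven for stability testing, we will first verify that it detects deliberately inactivated expansin.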